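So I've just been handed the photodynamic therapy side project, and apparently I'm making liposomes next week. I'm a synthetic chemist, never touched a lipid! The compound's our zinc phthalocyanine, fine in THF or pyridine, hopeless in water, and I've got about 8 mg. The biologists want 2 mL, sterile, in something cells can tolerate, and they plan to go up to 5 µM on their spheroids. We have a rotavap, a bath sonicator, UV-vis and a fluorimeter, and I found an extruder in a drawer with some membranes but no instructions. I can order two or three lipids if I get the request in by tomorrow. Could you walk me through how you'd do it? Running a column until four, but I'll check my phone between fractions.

I'd dry the compound into a lipid film, hydrate it and extrude. Order POPC and DOPG, 100 mg or more of the first and 25 mg of the second. Both are fluid at room temperature, and DOPG's charge discourages clumping. Check that you have 100 nm polycarbonate membranes, filter supports, extruder syringes and sterile 0.22 µm PES filters.

For 3 mL at a nominal 100 µM:

- Dissolve 54 mg POPC and 6 mg DOPG in chloroform. Add 0.3 µmol of dye from a THF stock (0.17 mg if it's unsubstituted ZnPc), giving roughly 260 lipids per dye.
- Rotavap to a thin film at 35 to 40 °C, then leave under high vacuum overnight, wrapped in foil.
- Add 3 mL PBS and swirl or vortex occasionally for an hour. Sonicate briefly if the film sticks.
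- Assuming a two-syringe extruder, sandwich one wet membrane between supports and leak-test with PBS. Pass each portion through 21 times, since an odd number leaves debris in the starting syringe. If it's stiff, use 200 or 400 nm first.
- Filter into a sterile vial in the biologists' hood. Store dark at 4 °C, never frozen, and use within a week or two.

Measure the final concentration by diluting an aliquot fiftyfold in THF or pyridine and reading the Q band against matched standards. At 100 µM, their top dose is a twentyfold dilution. Also take a spectrum in PBS: a sharp Q band with good fluorescence means monomeric dye, while a broad, blue-shifted band with weak fluorescence means aggregation and poor photoactivity. If so, halve the loading or add a little pyridine before drying, since it coordinates zinc and hinders stacking.

Make a dye-free batch first. It gives you practice, and the biologists need it as a control because their top dose carries about 1 mg/mL lipid. Ask them to include dark controls too.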